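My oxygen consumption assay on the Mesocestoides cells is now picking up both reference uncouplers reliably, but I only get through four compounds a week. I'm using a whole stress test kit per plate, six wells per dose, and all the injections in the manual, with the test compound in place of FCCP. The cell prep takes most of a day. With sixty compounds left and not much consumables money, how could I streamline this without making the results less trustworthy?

I'd switch to a two-stage screen, testing everything at two concentrations and saving full curves for the hits. Cell preparation and cartridges are your main costs, so aim for more compounds per plate.

Use three wells per compound. Inject oligomycin, a low dose, then a high dose (say 2 and 20 µM final). Oligomycin helps distinguish uncoupling from increased ATP demand. A 96-well plate then holds about 24 compounds, or a 24-well plate four, alongside background, matched vehicle and reference uncoupler wells. Run two plates per prep if the cells hold up.

Finish with rotenone and antimycin A only if they clearly lower respiration in your existing traces. Intact Echinococcus multilocularis germinal layer cells can ignore both yet respond to uncouplers, though Mesocestoides may differ. If yours don't respond and the stocks work on mammalian cells, drop the injection and its subtraction, which would remove real mitochondrial respiration.

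Replace the kits with separately purchased reagents, frozen as single-use aliquots at your current working strengths. Check the new format once with both reference uncouplers, and reanalyse your existing data with three wells per dose to confirm that you would make the same calls.

Express responses as the fractional rise over each well's last reading before the compound, and set the hit threshold beforehand, for example three standard deviations above vehicle. Retest borderline compounds and any that lower respiration, since potent uncouplers can inhibit at high doses. If money allows, repeat the screen on a second prep to catch false negatives.

Confirm hits with six to eight concentrations on three independent preps, which tell you more than extra wells do, and check for loss of membrane potential with TMRE.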